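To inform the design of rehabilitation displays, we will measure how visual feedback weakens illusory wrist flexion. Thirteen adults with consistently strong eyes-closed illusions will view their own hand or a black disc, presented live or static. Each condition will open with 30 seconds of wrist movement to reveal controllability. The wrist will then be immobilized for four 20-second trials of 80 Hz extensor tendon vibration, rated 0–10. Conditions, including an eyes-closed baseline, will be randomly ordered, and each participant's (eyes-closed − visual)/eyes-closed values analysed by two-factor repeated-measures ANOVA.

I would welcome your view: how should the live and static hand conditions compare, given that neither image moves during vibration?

During vibration, the extensor spindles signal that the wrist is flexing while the display shows a motionless hand. How strongly that image counts against the spindles depends on whether the participant takes it as evidence about the wrist's present position. After 30 seconds of watching the live hand follow every movement, its stillness means that the wrist is still. After watching the static hand ignore every movement, its stillness means very little. The images match, but the participant has learned different things about them.

The main risk is that this learning fades during immobilization and four trials, amounting to 80 seconds of vibration plus pauses. The vivid feeling of control may decline, but erasing the contrast would require the learned relationship to be lost almost immediately. A restrained wrist and a still live image remain consistent between trials, and nothing happens to restore trust in the static image. Some narrowing in later trials is therefore more plausible than no effect. Prior movement also alters spindle sensitivity, and repeated vibration causes adaptation, but every condition begins with movement and the order is randomized, so neither should favour one display.

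The ratio could mislead if baselines were small or unstable. Here, participants have consistently strong illusions, and each person's four visual scores share one denominator. The live-versus-static contrast is simply the raw rating difference divided by that baseline. This modestly reweights participants, but cannot create or reverse a difference within any of them.

The live hand should therefore weaken the illusion more than the static hand, giving lower ratings and a larger attenuation ratio. The static hand may still produce some attenuation through appearance alone. The design can stand, with the difference interpreted as the effect of previously experienced controllability on the weight given to vision.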